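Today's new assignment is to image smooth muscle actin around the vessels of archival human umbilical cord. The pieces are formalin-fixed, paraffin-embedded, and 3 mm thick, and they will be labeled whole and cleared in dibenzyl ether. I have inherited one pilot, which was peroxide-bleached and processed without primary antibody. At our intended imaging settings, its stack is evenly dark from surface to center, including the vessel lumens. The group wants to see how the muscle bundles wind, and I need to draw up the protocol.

My first question is whether there is pigment to deal with. In thick archival tissue, lipofuscin and blood often survive peroxide and pass for labeling. When they do, copper sulfate belongs before the antibodies, because using it afterward in cleared blocks suppresses real signal too. But my no-primary pilot is dark throughout, even where blood would sit. There is nothing troublesome to quench, so I will use the ordinary workflow without copper.

I will work at room temperature with gentle shaking except where noted.

1. I will remove the paraffin and rehydrate, dehydrate through graded tetrahydrofuran (THF), delipidate overnight in 2:1 dichloromethane:THF, and rehydrate again. Alcohols could leave pieces this large opaque.
2. I will keep the bleach, since the dark pilot had it. That means 28% hydrogen peroxide with 4% THF for 20 hours at 4°C in darkness, followed by two PBS washes of an hour each.
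3. If a test piece stains weakly, I will retrieve with 10–30% formic acid for three hours and wash. Hot citrate or Tris-EDTA could destroy the tissue.
4. I will permeabilize, block, and label at 37°C, allowing up to four weeks. To reach 1:200 over two weeks, I will add four 1:800 doses half a week apart, which helps avoid a bright rim around a dark core.
5. I will wash, dehydrate in THF, delipidate in dichloromethane, and clear in dibenzyl ether.

Results with this kind of processing differ among labs, and one cord cannot speak for every donor. I will therefore carry a no-primary piece from each cord and image it at the same settings as its stained partner, recording background and background-subtracted signal at both surface and center. As long as those controls stay dark, bleaching is enough.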